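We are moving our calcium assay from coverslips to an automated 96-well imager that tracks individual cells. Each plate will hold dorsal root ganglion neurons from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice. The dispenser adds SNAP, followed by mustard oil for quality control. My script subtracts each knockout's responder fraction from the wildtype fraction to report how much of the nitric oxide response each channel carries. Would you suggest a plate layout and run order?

Reserve wells for wildtype neurons with acute antagonists, because the subtraction can mislead you. Deleting TRPV1 can remove nearly all of the slow, TRPA1-mediated SNAP response, whereas blocking TRPV1 leaves most of it. Your script would credit that loss to TRPV1. Strong mustard oil still activates these knockouts, so they would pass quality control.

1. Record a baseline, then image 3 mM SNAP for five minutes. Plot a histogram of fold changes and set the threshold at the first minimum after the background peak. Divide fast from slow onsets at about one minute, checking your own latencies. Revisit each well often enough to resolve them.

2. Give separate wildtype wells vehicle, 1 µM BCTC for TRPV1, or 100 µM AP-18 for TRPA1, starting three minutes before SNAP. These identify the channel carrying each component.

3. Run a pilot plate with every genotype, exporting amplitudes as well as counts, since cells can cross the threshold with weakened responses. Collecting k responders at rate p takes about k/p cells. However, TRPV1 knockouts may sit near the double knockout background of roughly 1%, in which case extra fields will not help.

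4. Compare deletion with blockade. If BCTC removes fast responses and spares slow ones, while deletion removes both, suspect impaired TRPA1 in the knockout.

5. Pretreat additional wells for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS to activate PKA and PLC. Include untreated wells of each genotype. Even partial recovery shows that the slow response can occur without TRPV1.

6. Confirm that sensitized double knockouts stay at background while still responding to ATP.

The evidence for this collapse is narrow, its mechanism is untested, and findings vary between laboratories, so let your pilot decide. Repeat it for any new compound. Other weak agonists, including lidocaine and hemin, still activate many TRPV1 knockout neurons.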